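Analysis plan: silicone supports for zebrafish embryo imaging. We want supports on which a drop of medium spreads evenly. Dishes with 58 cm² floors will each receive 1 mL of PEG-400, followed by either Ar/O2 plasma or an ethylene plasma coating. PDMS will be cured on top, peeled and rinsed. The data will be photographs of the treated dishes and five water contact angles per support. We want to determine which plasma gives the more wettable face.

Comparing these angles directly would probably reject both plasmas, because both groups should read near 115°, like bare PDMS. One millilitre makes a layer about 170 μm deep, and above roughly 50 μm the plasma-formed skin fails to close or survive casting. Its wrinkles probably need to rest on the dish floor, although that contact is only inferred.

We will therefore bring every dish to 20–30 μm first. Activate the empty dish with Ar/O2 plasma, weigh it and flood it with about 6 g of PEG. Drain it under vacuum for 60 minutes, with the opening facing downward at about 35°. Reweigh it and accept 0.13–0.20 g of remaining liquid, adjusting the draining time as necessary. Then apply the assigned plasma and look for a matte, closed skin before casting.

Only dishes within that mass range will enter the comparison. We will report variation across each support alongside its mean angle, since Ar/O2 skins stay patchy even at the correct depth. Any reading near 115° will prompt a depth check first.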